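Dear student,

To measure how fast sediment microbes respire, ecologists feed them labelled sugar and count the labelled carbon dioxide in poisoned subsamples. Sometimes, for unknown reasons, even mercuric chloride fails to halt metabolism. Leftover sugar is consumed in storage, and the extra gas is credited to the experiment.

Botanists meet something similar when testing roots with a long chitin fragment. Root enzymes chop it into less potent pieces within minutes, so the plant receives less than the stated dose and appears insensitive. Both groups are treating a mixture as fixed while one component is still becoming another. That brings me to your plan.

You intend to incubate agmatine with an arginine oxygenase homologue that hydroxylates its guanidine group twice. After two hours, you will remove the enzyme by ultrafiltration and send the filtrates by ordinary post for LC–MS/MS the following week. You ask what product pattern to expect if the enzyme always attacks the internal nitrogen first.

Your dihydroxy product stands where the sugar and chitin stood. I suspect you will find too little of it, along with both monohydroxy isomers, even if the enzyme is strictly ordered. You might then report a sluggish second step and poor selectivity.

Those other cases depend on surviving biological activity, which your filter removes. But Nδ,Nω-dihydroxyarginine decays without any enzyme, probably back to monohydroxyarginine, so a harsher quench is no answer. Whether the agmatine product follows suit needs checking. Run one reaction beside the instrument, add an internal standard to the filtrate, and measure it straight away. Repeat after a few hours, a day and a week on the bench. Reversion should show as monohydroxy peaks growing at the dihydroxy peak's expense. Please do that before drawing any arrows, and base your scheme on fresh samples.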